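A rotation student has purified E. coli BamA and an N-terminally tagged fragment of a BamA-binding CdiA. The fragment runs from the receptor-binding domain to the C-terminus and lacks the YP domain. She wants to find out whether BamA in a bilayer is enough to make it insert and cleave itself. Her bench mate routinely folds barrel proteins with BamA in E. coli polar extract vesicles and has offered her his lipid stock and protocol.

**1. The usual approach is to borrow the lipid in which BamA is known to work. What is wrong with that?**

Polar extract supports BamA as a folding catalyst. CdiA appears only to dock on BamA and then insert itself, so it has its own lipid requirements. In extract, expect no detectable cleavage, which would wrongly suggest that BamA is insufficient. Extract also lacks lipopolysaccharide, so it is less native than it sounds.

She should use DMPC (14:0 phosphatidylcholine). Saturated C10 and C12 PCs work less well, while longer or unsaturated PCs and short-chain PE or PG should not be expected to work.

**2. How should she set up the reaction?**

She mixes 40 µl of sonicated aqueous DMPC (20 mg/ml) with 200 µl of 10 µM BamA in Tris-buffered saline, pH 8, containing 0.03% dodecyl maltoside. A parallel tube omits BamA. After five minutes on ice, she adds 8 ml of detergent-free buffer and chills for 30 minutes. She pellets at about 250,000 × g for two hours, resuspends in 200 µl, and sonicates briefly until translucent.

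She then combines about 2.5 µM reconstituted BamA with 1 µM CdiA freshly diluted from urea and samples over four hours. The temperature must stay at 25 °C because DMPC melts near 24 °C. She blots for the tag and calculates cleaved/(cleaved + uncleaved).

**3. Could such a thin bilayer trigger cleavage without BamA and spoil the answer?**

The background is modest. She can expect about a tenth to cleave with empty DMPC liposomes, against more than two thirds with BamA. A receptor-binding mutant should approach that background, and a cleavage-site mutant should stay intact. If cleavage is weak, pelleting and washing with carbonate will test insertion separately, since most CdiA should be stably associated within half an hour. None of this establishes its behaviour in membranes containing lipopolysaccharide.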